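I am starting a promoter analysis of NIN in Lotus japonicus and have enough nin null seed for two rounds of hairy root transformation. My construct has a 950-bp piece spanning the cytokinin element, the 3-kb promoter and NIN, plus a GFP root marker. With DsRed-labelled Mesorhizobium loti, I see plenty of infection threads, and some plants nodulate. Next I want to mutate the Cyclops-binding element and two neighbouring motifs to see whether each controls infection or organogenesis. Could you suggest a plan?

Lengthen the enhancer before you make the mutations. A piece of around 1 kb can restore threads well while giving infected nodules only about half as often as a generous fragment. On that weak footing, a Cyclops-site mutation can remove nodules along with threads, and you would wrongly conclude that organogenesis cannot occur without the site.

1. Amplify about 5 kb, made up of the 472-bp core, roughly 2.4 kb upstream and 2.2 kb downstream. Fuse it to the same 3-kb promoter and NIN.

2. Use your first round to compare the intact short and long constructs, with empty-vector nulls and wild type as controls. For each process, divide the number of GFP-positive root systems showing it by all GFP-positive root systems scored. Keep threads and nodules separate, since abundant threads can conceal weak nodulation.

3. Build the mutations for round two on the fragment nearest wild type for every process. Expect this to be the 5-kb one, and expect its Cyclops-site mutant to lose root hair threads but retain nodule formation.

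4. Count all nodules in bright field, then count infected ones by DsRed, and confirm by sectioning. Total minus infected gives the uninfected nodules, which show organogenesis without infection. Counting only red nodules would miss them.

5. If any mutation abolishes both processes, retest it with a longer fragment before calling that motif essential for both. Start bulking seed now in case you need it.

6. Cross-check infection effects in a background that forms nodules but is defective in infection, if you can obtain one.

The evidence on length is limited, so 5 kb is a working size and no minimum is known. Why the flanks help is also unresolved. Finally, test the endogenous site before claiming absolute necessity, because losing the Cyclops element at the native locus reduces root hair threads without eliminating them.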